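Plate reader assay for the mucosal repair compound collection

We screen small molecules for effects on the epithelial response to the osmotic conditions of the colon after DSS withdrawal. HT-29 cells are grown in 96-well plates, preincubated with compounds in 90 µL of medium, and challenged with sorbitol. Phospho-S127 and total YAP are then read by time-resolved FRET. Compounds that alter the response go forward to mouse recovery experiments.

1. Add 10 µL of 1 M sorbitol in medium per well, giving 0.1 M. This reproduces the regenerating colon's rise of roughly 100 mOsm/kg. Add 10 µL of medium to controls to equalize dilution.

2. Lyse after 20 minutes and calculate phospho-S127 over total YAP. Mild stress should decrease this ratio, so score compounds on how they change the decrease.

3. Never widen the assay window with extra sorbitol. At the customary 0.2 M or above, LATS drives phosphorylation upward, and you would select compounds against the wrong response. Use more replicate wells instead.

4. Before screening, run a pilot plate containing 0, 0.05, 0.1, 0.2 and 0.4 M at one density and time. The mild response has limited support and has not been consistent between labs, so establish that HT-29 cells show it.

5. Validate the pilot with CTGF and CYR61 qPCR, since activated YAP should increase both. Losing OXSR1 should prevent the induction and the phosphorylation decrease, whereas depleting NLK should preserve the decrease. This confirms that the screen reads the intended pathway.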